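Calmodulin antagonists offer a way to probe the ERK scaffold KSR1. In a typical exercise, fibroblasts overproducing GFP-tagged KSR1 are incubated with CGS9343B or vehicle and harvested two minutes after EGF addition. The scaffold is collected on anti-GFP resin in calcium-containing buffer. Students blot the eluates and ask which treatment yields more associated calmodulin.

Expect more with the antagonist, despite its name. EGF quickly dislodges calmodulin from KSR1, whereas cells given CGS9343B keep their normal resting amount bound. Extraction and incubation on resin need not erase this contrast.

Always map the response to stimulus alone before asking whether a drug prevents it. Then run both treatments with and without EGF, normalize calmodulin to recovered KSR1, and compare the two drops from baseline. Equal baselines with a drop only in vehicle indicate blocked release. Evidence beyond this compound and overexpression is lacking, so test other systems afresh.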